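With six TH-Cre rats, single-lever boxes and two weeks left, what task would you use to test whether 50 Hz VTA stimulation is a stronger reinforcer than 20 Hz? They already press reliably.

I'd use a ratio task, testing both frequencies in every rat. It needs only one lever, and requiring 5 to 10 presses per reward can separate 50 Hz from 20 Hz, whereas continuous reinforcement can leave press rates near ceiling for both. How well pressing for stimulation survives ratios and waits varies between labs, so pilot it first.

1. On days 1 and 2, move the rats through fixed ratios of 3 and 5, giving equal exposure to both frequencies.
2. On days 3 and 4, pilot random ratios of 5 and 10 with both, and keep a ratio that sustains pressing for at least one. If both stay near ceiling, use a progressive ratio with the standard exponential progression of 1, 2, 4, 6, 9, 12, 15, 20 and so on. Run random ratios for 30 minutes, and end progressive sessions after 10 minutes without a reward, with a two-hour cap.
3. On days 5 to 12, run one session daily, giving four per frequency. Use ABBA BAAB for three rats and the opposite assignment for the others. Start each session with three free trains so they can sample that day's reward.
4. Keep day 13 for a repeat and day 14 for a laser-off session, so extinction cannot contaminate the comparison.

Decide beforehand what to hold constant. I'd match pulse number, using 25 pulses of 5 ms, which takes 0.5 seconds at 50 Hz and 1.25 seconds at 20 Hz. That tests frequency with equal total light, though the ratios above suit one-second trains and may need adjusting. Matching duration at one second is better if you simply want the more effective setting, but it compares 50 pulses with 20. Either way, keep your training power and use the same lockout, starting at one second from train offset.

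Average press rates for each rat at each frequency (or rewards earned on a progressive ratio, since raw breakpoints are skewed), and run a paired comparison showing all six animals. With six rats, a two-sided Wilcoxon test reaches significance only if all go the same way, so I wouldn't spend sessions on a third frequency.

If they quit early at both frequencies, switch to 30-minute sessions on a variable interval schedule, building up to 15 seconds, and compare press rates. Bear in mind that dopamine neurons expressing ChR2 often fail to follow every pulse at 50 Hz, so a tie would not show that faster firing is no more reinforcing.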